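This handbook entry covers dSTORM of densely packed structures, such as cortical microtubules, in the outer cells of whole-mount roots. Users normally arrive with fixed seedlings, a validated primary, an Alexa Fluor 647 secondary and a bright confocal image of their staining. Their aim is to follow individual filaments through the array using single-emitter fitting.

The wall between coverslip and target restricts TIRF, so illumination must go deeper and excites out-of-focus dye.

1. Keep the primary near 1 µg/mL, because the secondary affects precision most.
2. Test 0.02, 0.04, 0.1 and 0.4 µg/mL secondary, because the customary 1-10 µg/mL can bury filaments in haze and overlapping blinks.
3. Adopt the most precise condition with continuous filaments, often 0.04-0.1 µg/mL, because excessive dilution leaves gaps.
4. Recheck each new conjugate or tissue, because this range has not worked in every lab.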